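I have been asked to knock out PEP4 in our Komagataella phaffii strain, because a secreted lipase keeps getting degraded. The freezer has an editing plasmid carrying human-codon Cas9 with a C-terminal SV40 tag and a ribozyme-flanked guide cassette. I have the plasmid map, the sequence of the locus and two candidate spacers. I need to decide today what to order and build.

The usual approach is to keep the backbone and change only the spacer, and its flaw is that an inherited nuclear localization signal may suit a new nuclease poorly. That matters for MAD7 in this yeast, where keeping SV40 instead of the host's Set7 signal can cost tenfold or more. My plasmid carries Cas9, though, and SV40 works for Cas9 here. I will leave the nuclease gene alone, clone each spacer, transform, and sequence PEP4 in several colonies per guide to find a frameshift.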